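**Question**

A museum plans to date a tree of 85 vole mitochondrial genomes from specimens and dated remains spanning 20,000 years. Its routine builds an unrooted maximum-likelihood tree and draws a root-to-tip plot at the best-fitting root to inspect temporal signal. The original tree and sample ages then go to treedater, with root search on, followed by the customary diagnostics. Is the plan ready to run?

**Model answer**

Recombination is the usual worry in dating, but mammalian mitochondrial genomes effectively do not recombine.

More interesting is the early choice of an uncertain root. If a provisional choice becomes a constraint, later estimates are bent to suit it. Root-to-tip regression ignores shared ancestry and can select the wrong root, so dating on that root can yield durations inconsistent with the substitutions.

For this to happen, the regression's choice must be carried into the dating. Here it serves only to draw a plot, and exploring temporal signal is a proper use of regression. The tree that treedater receives is the original unrooted one, and it estimates the root within its own fit.

The plan is ready. The museum should inspect the plot, run treedater as specified, and finish with its customary diagnostics.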